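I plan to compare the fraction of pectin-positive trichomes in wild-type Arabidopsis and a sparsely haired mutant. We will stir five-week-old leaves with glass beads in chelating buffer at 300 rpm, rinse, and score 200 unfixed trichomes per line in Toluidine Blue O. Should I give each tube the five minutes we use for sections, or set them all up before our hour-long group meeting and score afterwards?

The mutant's lower yield would worry most people, but you are scoring the same number from each line, so it only means picking more leaves.

I would think instead about how little force the specimens meet before a test that depends on getting into them. Mild handling leaves natural enclosures closed, and whatever is inside goes undercounted. Kidney stones ground briefly by hand can give negative cultures, probably because living microbes stay locked in the coarse pieces.

Your equivalent of a coarse piece is a trichome that comes off the leaf undamaged. If it admits dye slowly, you will record it as lacking pectin. Both fractions will read low, and a mutant that merely breaks more easily could appear richer in pectin.

Take the second option. Vortexed trichomes mostly turn pink-purple within five minutes, but stirred ones are then largely clear or faint, probably because they are intact, and they are stained after an hour. Mix 20 µL of suspension with 20 µL of 0.02% dye, close the tubes, and leave them for 60 minutes in the dark at room temperature. Keep pale cells in your totals, and if many remain, stain for longer before interpreting any difference.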